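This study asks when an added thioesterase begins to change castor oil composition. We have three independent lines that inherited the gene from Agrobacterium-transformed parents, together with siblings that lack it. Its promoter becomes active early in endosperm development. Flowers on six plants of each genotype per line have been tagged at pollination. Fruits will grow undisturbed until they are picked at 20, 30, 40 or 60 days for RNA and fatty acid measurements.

All four ages will be sampled as scheduled. We considered whether the early ages put the harvest at risk, since injecting castor endosperm at 20–30 days causes nearly every seed to abort over the following three weeks. Injection experiments therefore start near day 40 and need more than double the fruits. Our seeds carry the gene by inheritance and are never punctured on the plant, so neither the delay nor that surplus applies. An ordinary allowance for natural fruit drop is enough.

At each age, we will dissect and freeze the endosperm, confirm transgene expression, and quantify fatty acid methyl esters against an internal standard. Seeds from one plant will be averaged within each age, making the plant the unit of replication.

The primary outcome will be the percentage of saturated fatty acids. A mixed model will include line, genotype, age and the interaction of genotype with age, with plant as a random effect. We will report the difference from siblings at every age, with confidence intervals adjusted for the four comparisons.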